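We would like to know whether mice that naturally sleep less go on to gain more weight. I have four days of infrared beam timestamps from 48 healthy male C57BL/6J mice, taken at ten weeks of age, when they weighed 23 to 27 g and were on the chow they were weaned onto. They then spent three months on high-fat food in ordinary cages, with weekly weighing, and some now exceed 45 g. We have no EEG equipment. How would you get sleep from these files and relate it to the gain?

You can use the standard inactivity rule. What matters is the condition of the mice while the beams were running. Records taken during obesity can miss the extra sleep visible on EEG, with no rescue from choosing 20, 30 or 50 seconds instead of 40. Records taken soon after a diet switch are also doubtful, because sleep and movement can diverge. Yours were collected while every mouse was lean and on its original food, and later fattening cannot affect them.

1. Check the files for sensor outages, which would resemble long rests.
2. Mark each interval of 40 seconds or longer without a beam break as sleep. In mice like these, that matches EEG about nine times in ten.
3. Calculate average daily sleep for each mouse, keeping light and dark totals as secondary measures.
4. Regress subsequent weight gain on daily sleep, with starting weight as a covariate and one row per animal.

Report the slope and its confidence interval as the association between estimated baseline sleep and later weight gain.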